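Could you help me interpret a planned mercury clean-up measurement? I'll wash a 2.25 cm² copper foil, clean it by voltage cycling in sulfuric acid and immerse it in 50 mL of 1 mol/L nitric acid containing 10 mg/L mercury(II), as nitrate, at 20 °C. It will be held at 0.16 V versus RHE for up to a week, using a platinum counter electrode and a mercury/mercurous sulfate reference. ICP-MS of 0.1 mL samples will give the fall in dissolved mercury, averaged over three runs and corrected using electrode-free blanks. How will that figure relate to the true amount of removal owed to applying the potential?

I first ask what the blank lacks. It captures losses to the vessel, but it omits the copper as well as the potential. Copper reduces mercury(II) spontaneously: the standard potentials are about 0.34 V for copper and 0.85 V for mercury, so an unconnected foil will collect mercury as an amalgam.

Could that be minor? I have 0.5 mg of mercury, or 2.5 µmol, which needs only about 0.16 mg of copper to reduce it. With such a large driving force, uptake should be limited largely by transport to the foil, with or without applied voltage. I roughly estimate a timescale of hours to a few days, so immersion alone could remove most of it within the week.

I also wonder about acid attack. Platinum is essentially stable to this acid, and mercury should not deposit on it while it acts as the anode. Unpowered copper does corrode, however, and could eventually shed some amalgam. Holding it at 0.16 V suppresses that corrosion, so the potential may improve retention.

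I therefore expect your figure to substantially overstate the removal owed to the potential, whose true contribution could be near zero. Run identically cleaned copper at open circuit, with the other electrodes present, and take the difference between the two time courses, monitoring dissolved copper too.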